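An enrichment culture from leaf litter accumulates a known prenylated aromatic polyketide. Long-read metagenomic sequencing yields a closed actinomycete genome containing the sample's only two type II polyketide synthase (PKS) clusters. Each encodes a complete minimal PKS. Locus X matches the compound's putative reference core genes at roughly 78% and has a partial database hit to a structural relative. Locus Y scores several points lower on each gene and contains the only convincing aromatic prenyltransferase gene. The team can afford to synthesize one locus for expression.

**Which locus should the team order, and how should they check the choice beforehand?**

They should order Y, provisionally treating it as the source of both backbone and prenyl decoration. Beforehand, they should search the whole assembly by tblastn with characterized enzymes for each distinctive feature, confirming that complete hits group around Y's minimal PKS.

**Why not keep X as the backbone source, given its better scores?**

Conserved core genes chiefly record ancestry. Neighboring genes are often inherited together, so winning every comparison adds little, and a partial database hit does not establish a product. Y already has backbone machinery. A pathway shared between loci becomes worth proposing only when a necessary function is absent or an experiment requires it.

**What would test the assignment?**

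They should express all of Y in another host, with and without a pathway activator, alongside an empty-vector control. Production would show that X is unnecessary. Failure could simply mean that Y is silent. The test matters because this way of choosing rests on little evidence and has not worked uniformly across laboratories.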